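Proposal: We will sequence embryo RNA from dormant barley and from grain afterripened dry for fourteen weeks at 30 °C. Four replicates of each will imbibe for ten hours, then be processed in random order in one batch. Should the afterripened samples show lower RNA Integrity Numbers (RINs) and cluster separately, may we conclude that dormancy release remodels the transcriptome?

Review: Batch effects are the obvious objection, but randomised processing answers it. I am more concerned that the groups spend months apart and only hours alike. Living material keeps traces of its earlier surroundings. Heart fibroblasts grown sparsely, for instance, later give weaker calcium responses to the same hormone dose, for unknown reasons. Here the earlier surroundings are warm storage, whose wear you might credit to dormancy release.

Comparable afterripening costs fully germinable red rice about two RIN units, probably partly through damage, and the deficit survives early imbibition. Barley needs its own pilot. If the gap appears, integrity is confounded with dormancy, and adjusting for it could remove real signal. Please also incubate both groups for several days under conditions too cold for germination. If those afterripened samples have equally low RINs yet cluster with dormant ones, degradation becomes a less likely explanation.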